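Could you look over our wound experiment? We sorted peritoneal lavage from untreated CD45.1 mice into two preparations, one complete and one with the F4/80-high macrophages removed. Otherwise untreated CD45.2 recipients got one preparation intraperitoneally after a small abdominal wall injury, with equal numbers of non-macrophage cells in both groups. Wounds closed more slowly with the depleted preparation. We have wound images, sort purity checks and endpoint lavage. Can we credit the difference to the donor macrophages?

Yes, a direct comparison of your two groups addresses that. I would worry about other organs if you had depleted by injecting clodronate liposomes, because even low intraperitoneal doses reach the blood and kill Kupffer cells. Your depletion happened in a sorter, and the recipients received nothing that would destroy their liver or omental macrophages. There is no need to survey those tissues for drug-induced replacement.

First, use the purity files to verify macrophage removal and similar viability in both preparations. Next, count CD45.1-positive macrophages in the endpoint lavage to check that the groups differed as intended, remembering that cells attached to a wound will be missed. Have someone blinded to group measure the wound areas. Then estimate the difference in closure with a confidence interval, treating each recipient as one observation and including transfer day as a block if you ran several batches.

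If those checks pass and the difference holds, report that including cavity macrophages in the transferred cells accelerated closure.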